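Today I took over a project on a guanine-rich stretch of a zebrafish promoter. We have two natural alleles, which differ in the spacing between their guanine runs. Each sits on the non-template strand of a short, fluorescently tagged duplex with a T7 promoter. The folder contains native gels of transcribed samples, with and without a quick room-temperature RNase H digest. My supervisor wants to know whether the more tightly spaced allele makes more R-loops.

Normally I would score whatever RNase H removes, but that assumes every R-loop is digested. If the displaced strand folds into a stable G-quadruplex, some can survive a gentle treatment. Shorter loops tend to protect better, so I could undercount the compact allele and erase the very difference we are looking for.

I will work from the untreated samples, exciting the tag directly. For each allele, I will add the two R-loop bands and express them as a percentage of all DNA signal in that lane.

Their identity needs separate support. Transcribing with ITP and GMP in place of GTP should prevent both, while 7-deaza-GTP and GMP should prevent just the upper one. DNA slowly cooled in 100 mM KCl and 40% PEG-200 will show where a quadruplex alone migrates. Anything at that position, or persisting with ITP, needs more evidence before I include it.

The evidence for protection comes mostly from thymine loops, and labs disagree, so our alleles may behave differently. I will follow digestion over time at 25 °C and 37 °C beside that marker.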